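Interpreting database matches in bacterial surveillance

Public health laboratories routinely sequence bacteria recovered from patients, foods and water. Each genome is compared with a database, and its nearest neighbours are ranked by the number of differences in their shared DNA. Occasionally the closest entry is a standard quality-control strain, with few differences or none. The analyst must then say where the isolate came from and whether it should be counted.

Such a match proves neither contamination nor laboratory exposure. Descendants of Salmonella Typhimurium ATCC 14028 circulate outside laboratories, often with core genomes identical to stocks. For other strains, first look for recovery by laboratories that do not use them.

Establish which controls were handled with the specimen. Examine the whole assembly for engineered markers, which indicate laboratory origin, and newly acquired natural plasmids or prophages, which favour outside circulation. Most genomes have neither. Review food, animal and laboratory exposures, and test a fresh specimen independently. Retain symptomatic, culture-positive patients provisionally unless separate evidence indicates contamination.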